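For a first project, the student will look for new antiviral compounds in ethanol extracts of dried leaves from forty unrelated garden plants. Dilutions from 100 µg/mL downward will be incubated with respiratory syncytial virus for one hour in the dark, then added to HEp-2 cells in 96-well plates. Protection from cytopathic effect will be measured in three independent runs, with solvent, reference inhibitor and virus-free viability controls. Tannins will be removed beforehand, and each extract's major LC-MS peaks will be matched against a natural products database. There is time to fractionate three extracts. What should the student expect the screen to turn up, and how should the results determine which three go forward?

I am mixing crude leaf extract directly with an enveloped virus for an hour, so anything that damages its membrane can score. Tannins would be the usual nuisance, but they have been removed. Solvent effects and host cell toxicity have their controls, and three runs should eliminate chance hits.

Picking the three strongest extracts would make sense if unrelated plants owed their activity to different compounds. Yet these are all leaves, and they all contain chlorophyll. Drying and ethanol extraction yield pheophorbides and related pigments, which enter viral envelopes and, under light, generate singlet oxygen. Tannin removal cannot be relied on to take them out.

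Does the dark hour dispose of that? It limits photochemistry during incubation, but mixing, plating and inspection may still happen in ordinary light. I also recall these pigments having some antiviral activity in darkness, though I am less sure of its strength. At just 0.1% of an extract, pheophorbide a would be about 0.17 µM in the top well, which from memory is enough to matter under illumination. Common fatty acids could add to the envelope damage. Cells can repair membranes while virions cannot, so good viability would not exclude either cause.

Nor will matching the major LC-MS peaks necessarily catch this. A potent minor pigment could account for the activity while the prominent peaks make each extract look distinctive, though results differ between labs on whether such traces are enough after dark incubation. The student could fractionate three species and reach the same known compound three times.

I would therefore expect several reproducible hits, many from commonplace envelope-damaging compounds, and possibly nothing new. The risk of rediscovery is too high to choose on potency alone. I would search the existing LC-MS data specifically for pheophorbides and their relatives, however small the peaks, and retest the hits under dim light after a small cleanup to remove pigments and fats. The three that best retain protection at nontoxic concentrations go forward, or fewer if fewer survive.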